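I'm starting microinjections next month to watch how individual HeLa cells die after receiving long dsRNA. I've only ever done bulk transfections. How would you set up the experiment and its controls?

I'd inject high molecular weight poly I:C into the cytoplasm, starting at 100 ng/µl in the needle and titrating tenfold either way, with 0.5 mg/ml fluorescent 70 kDa dextran as a marker. Spin the mix hard first to prevent clogs. Use half-confluent cells on gridded glass, starting around 100 hPa for 0.2 seconds.

Include dextran-only and uninjected cells in each dish, plus transfected poly I:C separately as a positive control. RNase III-digested RNA tests length dependence, and 20 to 50 µM zVAD tests caspase dependence.

Image every ten minutes for 24 hours at 37°C with CO2, using caspase and membrane-impermeant dyes. Aim for 50 cells per condition on three days.

Practise with dextran until about 90% survive, and score deaths within 30 minutes separately as injection damage.

Endosomal TLR3 probably helps PKR kill injected HeLa cells, even when neighbours don't respond. Before crediting cytosolic sensors alone, knock out TLR3 or its adaptor TRIF, or pretreat with 20 µM chloroquine for six hours.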